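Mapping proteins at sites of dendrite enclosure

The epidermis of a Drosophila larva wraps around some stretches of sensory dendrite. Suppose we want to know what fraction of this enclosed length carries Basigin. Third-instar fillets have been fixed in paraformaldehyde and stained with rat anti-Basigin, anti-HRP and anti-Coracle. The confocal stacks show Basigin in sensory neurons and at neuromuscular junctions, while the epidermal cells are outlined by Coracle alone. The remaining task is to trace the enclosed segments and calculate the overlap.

Stain new fillets with anti-Basigin before fixation, and measure the overlap in those. In tissue fixed first, this antibody misses epidermal Basigin while still labeling neurons and neuromuscular junctions. The existing stacks therefore look successful but omit the enclosing cell's contribution.

Incubate each live fillet for 15 minutes at room temperature in primary antibody, initially 1:100 in detergent-free saline. Give three 3-minute PBS rinses, then fix at once in 4% paraformaldehyde for 18 minutes with gentle shaking. Wash, permeabilize and block with Tween-20, starting at 0.3%, before adding the counterstains and secondaries. The antibody reportedly needs Tween-20 in place of Triton X-100, although that substitution alone will not restore the epidermal signal.

Image fixed-first and no-primary controls at the same settings. Expect labeling at cell borders and along some dendrite segments, overlapping Coracle. The evidence for this procedure is qualitative, and live labeling can cluster proteins and misses intracellular pools, so check the distribution against a Basigin GFP protein trap. Overlap alone cannot assign the signal to the neuron or the epidermis.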